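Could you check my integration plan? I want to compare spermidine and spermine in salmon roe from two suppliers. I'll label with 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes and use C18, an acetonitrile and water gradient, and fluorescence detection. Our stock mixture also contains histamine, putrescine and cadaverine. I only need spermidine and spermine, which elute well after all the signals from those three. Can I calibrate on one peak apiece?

Yes, integrate one peak for spermidine and one for spermine, using the same windows in standards and roe. Extra care is needed with this label and separation when you measure histamine, which gives three fully labelled peaks, or cadaverine, which runs just ahead of the last of them. Your two targets each give a single peak and elute clear of that region. Confirm their retention times with individual standards, spike portions of extract to allow for the fish matrix, and go ahead with ordinary single-peak quantification.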